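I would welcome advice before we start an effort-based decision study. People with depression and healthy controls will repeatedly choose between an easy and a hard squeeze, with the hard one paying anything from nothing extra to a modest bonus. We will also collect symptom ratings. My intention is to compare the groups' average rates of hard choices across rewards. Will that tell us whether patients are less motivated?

Averages alone could mislead you. With grip tasks, some depressed samples contain about three times as large a share of people who never choose easy as their control groups do. Those people largely account for an apparent patient advantage when hard work pays nothing extra. Not every lab gets this result, so test for it as follows.

First, flag everyone whose choices are all hard, and give the count and percentage by group. Second, estimate the group gaps at the lowest reward, at the highest reward and in the change between them, each with a confidence interval. Third, drop the flagged people from both groups and estimate the gaps again. Treat symptom correlations the same way. A mixed model has not been shown to make this comparison unnecessary.

Be careful if patients fall below controls at high reward only after exclusion, because taking away more of their highest scorers could create that gap.

Stay with the full sample, noting the counts, if flagged people are rare, balanced and make little difference. If not, show the rates and both analyses, and label any exclusion-only deficit as preliminary.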